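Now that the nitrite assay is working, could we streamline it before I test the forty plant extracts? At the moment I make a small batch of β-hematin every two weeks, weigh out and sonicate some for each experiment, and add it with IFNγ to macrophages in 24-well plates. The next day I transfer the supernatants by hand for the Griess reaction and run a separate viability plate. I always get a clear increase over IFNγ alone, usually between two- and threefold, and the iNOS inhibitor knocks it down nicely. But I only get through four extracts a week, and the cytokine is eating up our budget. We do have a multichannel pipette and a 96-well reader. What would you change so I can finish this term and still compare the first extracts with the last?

Move to 96-well plates and use one batch of β-hematin for the whole screen. Crystal size can vary between preps, and very small crystals can boost nitrite more per microgram in mouse macrophages, which may explain some of your spread. Make or pool enough for all forty extracts plus repeats, sonicate it, measure its heme content and freeze single-use aliquots. Aliquot one lot of IFNγ with carrier protein at −80 °C, and stick to one serum lot and a narrow passage range.

Start with 50,000 to 100,000 cells in 100 µL, about a fifth of the usual 24-well volume and cytokine. Run one pilot plate, titrating IFNγ against β-hematin, and choose the lowest cytokine dose that keeps your two- to threefold increase. Scale the pigment by well area because it settles.

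Fill the edge wells with PBS. The inner sixty hold five extracts at three concentrations in triplicate, plus triplicates of unstimulated cells, IFNγ alone, full stimulation with vehicle, the iNOS inhibitor and a reference extract. That makes eight plates, so two or three a week leaves time for independent repeats.

Transfer 50 µL by multichannel for Griess, then run resazurin on the remaining cells after a medium change, replacing the separate viability plate. Include cell-free extract blanks, since plant pigments can absorb at 540 nm.

Express results as percent inhibition against each plate's own controls, and rerun your earliest extracts in the new format. Check hits against a nitrite spike to exclude Griess interference.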